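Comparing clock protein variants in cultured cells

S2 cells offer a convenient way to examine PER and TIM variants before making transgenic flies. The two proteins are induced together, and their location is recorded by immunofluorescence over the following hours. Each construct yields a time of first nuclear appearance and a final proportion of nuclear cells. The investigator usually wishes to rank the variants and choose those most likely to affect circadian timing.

Establish the cells' import capacity before ranking anything. Entry depends on importin α1, which appears scarce in some sublines. Around half the cells may then stay cytoplasmic, obscuring differences between variants. Because the supporting evidence is sparse, each laboratory should check its own stock.

1. Immunoblot for importin α1, and compare wild-type entry after co-transfecting importin α1 or empty vector. Improved onset or plateau indicates a limitation.
2. Where capacity is limiting or unknown, give every variant a fixed amount of constitutive, full-length importin α1. Keep matched wells lacking it to reveal subtle defects.
3. Include PER with importin alone, which should stay cytoplasmic.
4. Induce about two days later (37°C, 30 minutes). Fix two-hourly from zero to eight hours, and also at one and three.
5. Blind-score at least 100 cells per condition as cytoplasmic, uniform or nuclear.

Efficient sublines may need no supplement. In these, importin α1 knockdown should exclude PER and TIM while CLOCK remains nuclear. Overexpressing importin does not change period in flies, so verify any proposed timing mechanism in pacemaker neurons.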